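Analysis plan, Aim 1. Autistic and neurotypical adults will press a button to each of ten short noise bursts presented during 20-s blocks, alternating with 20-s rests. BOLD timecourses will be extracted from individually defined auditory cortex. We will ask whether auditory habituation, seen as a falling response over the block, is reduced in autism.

Because summed undershoots can shift a modeled plateau without habituation, decline alone will not decide this aim. We will report transient (4–6 s), sustained (12–20 s) and offset (26–30 s) responses, timed from block onset, as percent change from baseline with confidence intervals. Unequal offsets will first prompt a sustained comparison in offset-matched subgroups. If, as we expect, undershoots feed some real group gaps, omitting this check risks overstating habituation differences. We will favor reduced habituation only given comparable transients, plus either comparable offsets or a gap that persists after matching.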